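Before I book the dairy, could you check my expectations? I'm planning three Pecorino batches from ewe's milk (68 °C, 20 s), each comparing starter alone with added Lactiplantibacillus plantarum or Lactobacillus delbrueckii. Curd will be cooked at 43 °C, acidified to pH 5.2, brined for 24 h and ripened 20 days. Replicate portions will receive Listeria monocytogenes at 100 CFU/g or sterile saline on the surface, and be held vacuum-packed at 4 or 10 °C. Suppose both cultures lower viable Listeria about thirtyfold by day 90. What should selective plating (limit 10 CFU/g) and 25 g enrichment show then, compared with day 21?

Assuming inoculation follows ripening, day 21 portions should contain about 100 CFU/g. That gives roughly ten colonies per millilitre of a tenfold homogenate and 2,500 cells per 25 g. A thirtyfold fall leaves about 3 CFU/g, equivalent to 0.3 colonies on plating but still about 80 cells in the enrichment.

Background Listeria would matter at a few CFU/g by then. However, the heat treatment should substantially reduce the usually low numbers in milk, and contamination at that level, including from equipment, would turn the saline controls positive on enrichment. It is unlikely to distort the result unnoticed.

Acid and salt injury could lower recovery on selective agar further. Enrichment, though, would need to miss roughly 97% or more of the survivors before negatives became common, which is unlikely if samples include their share of inoculated surface.

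With either culture, plating should therefore go from about 2 log CFU/g on day 21 to mostly below 10 CFU/g on day 90, with a colony or two in roughly a quarter of samples. Enrichment should be positive on both dates. Blank plates with positive enrichment indicate reduction without elimination, and measuring the thirtyfold fall itself would require a most-probable-number count.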